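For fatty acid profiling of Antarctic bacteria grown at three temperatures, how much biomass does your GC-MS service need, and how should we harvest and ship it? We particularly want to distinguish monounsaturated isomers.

Plan on about 40 to 50 mg of wet cells per sample, or roughly 10 mg freeze-dried. That is a typical requirement for fatty acid methyl ester analysis, but send twice as much for isomer work. A 50 to 100 mL culture at OD600 0.5 to 0.8 usually suffices.

1. Grow at least three independent cultures per temperature in the same medium. Harvest at the same growth phase, ideally mid to late exponential, because older cells can convert monounsaturates to cyclopropane or trans forms. Avoid Tween, which contributes fatty acids.
2. Centrifuge at about 5,000 g for 10 minutes, at or below the growth temperature. Wash once with cold saline matched to the medium's salinity.
3. Drain, weigh and freeze the pellets promptly at −80 °C, keeping a spare of each.
4. Ship on dry ice early in the week, with a sample of uninoculated medium as a blank. Freeze-dried pellets sealed under nitrogen are a good alternative if delays are likely.

Request double bond localization explicitly, since routine methyl ester spectra cannot reliably distinguish positional isomers. Dimethyl disulfide adducts establish the position, while a polar cyanopropyl column with standards separates cis from trans. If cyclopropane fatty acids also matter, ask for mild alkaline methylation, because hot acid can degrade them.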